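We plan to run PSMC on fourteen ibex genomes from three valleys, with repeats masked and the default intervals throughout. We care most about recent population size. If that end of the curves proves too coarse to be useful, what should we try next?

Whatever you try, you will be dictating which periods share one size, and a fit pays for an unsuitable structure by distorting whatever remains adjustable. In NMR of fats, allowing one signal shape per phase reports a crystal form that isn't there, probably because its term collects the leftover signal.

Your phantom would be a boom and crash in one recent interval. Merging periods probably causes some of these, but splitting the first interval can also create one, perhaps by leaving too few events per estimate. The outcome varies within a species.

So try finer intervals with the default beside them. Run every ibex with `4+25*2+4+6`, `2+2+25*2+4+6` and `1+1+1+1+25*2+4+6`, changing nothing else. For each animal, keep and report the pattern that minimizes single-interval spikes, without penalizing broad rises. If a spike survives all three, leave that period unresolved.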